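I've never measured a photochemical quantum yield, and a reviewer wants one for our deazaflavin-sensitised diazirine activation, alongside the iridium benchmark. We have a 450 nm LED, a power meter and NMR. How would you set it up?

I'd irradiate a stirred cuvette, count absorbed photons with the power meter and follow diazirine loss by NMR. The quantum yield is moles consumed divided by moles of photons absorbed.

1. Clamp the LED behind a lens and aperture so the whole beam fits within both the liquid and the sensor. Warm it up for 15 minutes, set the meter to 450 nm and aim for 10 to 20 mW.

2. Prepare 2 mL of 5 mM diazirine, degassed in a septum-capped 1 cm cuvette. Match the catalysts at an absorbance of about 0.3 to 0.5, solubility permitting. Use PBS with only stock carryover of DMSO (about 2%) and a water-soluble iridium benchmark, lowering the diazirine concentration if needed. Illuminated deazaflavin oxidises DMSO and decomposes faster as a result, so a DMSO-rich solvent can understate its yield. If your iridium needs DMSO/water, measure both there and report deazaflavin in PBS too.

3. Measure power behind a solvent blank, then behind the sample. The difference approximates the absorbed power, and each milliwatt supplies 3.76 nmol of photons per second. Recheck afterwards for bleaching.

4. Run a pilot, then irradiate fresh samples for four times spanning 5 to 20% conversion. Include dark and catalyst-free controls.

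5. Integrate against an internal standard added after irradiation, with a relaxation delay of at least five times T1. Use fluorine NMR if yours is a trifluoromethyl diazirine, and report any diazo isomer separately, since diazirine loss isn't all carbene formation.

6. Plot moles consumed against moles of photons absorbed and take the slope, in triplicate for each catalyst. For example, 10 mW absorbed for ten minutes is 22.6 µmol of photons, so losing 1 µmol gives 0.044.

The likeliest optical bias is spectral overlap. The usual iridium sensitisers absorb on a steep tail at 450 nm, so use the measured transmission rather than a single extinction coefficient, and add a 10 nm bandpass filter if you can. Keep the sensor several centimetres back to limit pickup of catalyst emission. If its calibration is doubtful, check the flux by ferrioxalate actinometry, correcting for incomplete absorption.

Report both values at the same stated diazirine concentration, because the yield depends on how much excited catalyst the diazirine intercepts.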